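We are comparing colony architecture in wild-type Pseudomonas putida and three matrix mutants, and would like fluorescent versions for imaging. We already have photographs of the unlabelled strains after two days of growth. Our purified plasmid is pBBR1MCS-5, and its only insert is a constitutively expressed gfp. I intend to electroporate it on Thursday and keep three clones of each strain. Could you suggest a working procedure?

Go ahead and electroporate. Delivery becomes a concern when a pBBR1 plasmid carries the cyclase gene rup4959. Limited evidence suggests that electroporation can rearrange those constructs, leaving resistant colonies that are misleadingly smooth, so they are best transferred by mating. Your insert is just gfp. Colony shape does not depend on a plasmid-borne cyclase, and you can see directly whether the label works.

1. Grow each of the four strains overnight in LB at 30°C with shaking.
2. Harvest about 6 mL per strain. Wash the cells twice in room-temperature 300 mM sucrose, then resuspend in about 100 µL of the same solution. Prepare an extra portion as a control without DNA.
3. Add roughly 50 ng of plasmid in a small volume of water or low-salt buffer, and transfer to a cuvette with a 2 mm gap.
4. Pulse at 2.5 kV, 25 µF and 200 Ω. If the sample arcs, start again with more thoroughly washed cells.
5. Immediately add 1 mL LB and let the cells recover for one to two hours at 30°C.
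6. Spread several dilutions on LB with 50 µg/mL gentamicin and incubate at 30°C for one or two days. The control without DNA should give no colonies.
7. Purify three transformants per strain by restreaking, confirm their fluorescence, and freeze stocks.

For imaging, use the same batch of agar, inoculum density and incubation time for every strain. Compare the labelled clones with their unlabelled parents, and include an empty-vector strain if you image on gentamicin, so that you can recognize effects of the antibiotic or GFP expression. If one clone is dim, use a bright sibling.

Three clones that agree are adequate for this routine labelling job. You have no reason to add conjugation, curing or a large colony survey.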